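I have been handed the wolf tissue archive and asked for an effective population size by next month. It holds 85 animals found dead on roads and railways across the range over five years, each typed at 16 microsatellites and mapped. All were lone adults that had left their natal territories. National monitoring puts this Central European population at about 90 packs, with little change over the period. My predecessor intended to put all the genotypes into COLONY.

My first thought is whether I need to remove nearby relatives, and over what distance. That question arises when dense sampling catches parents and undispersed young together. Thinning is then needed, and carrying it beyond one territory can unexpectedly pull the sibship estimate down.

These animals, though, had all left home and were picked up singly across the range. There are no sampled households to thin. Any siblings turned up independently, and their frequency is the very signal that measures effective size (Ne). Deleting them would tend to inflate the answer. My predecessor's plan stands, and I will proceed as usual.

1. I will check for duplicates, missing genotypes and null alleles, and set an error rate for each locus.
2. I will treat the five years as one period, since that is about one wolf generation.
3. I will keep every valid individual. A sample of 85 is of the same order as the Ne I would expect here.
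4. I will run COLONY's full-likelihood method with a mating system suited to these largely monogamous animals, repeating with different random seeds to check convergence.
5. I will compare the result with the 90 packs, a rough benchmark for European wolves. If life histories are available, I will also calculate Ne = (kN − 1)/(k − 1 + V/k). N is the number of territorial adults, and k and V are the mean and variance of lifetime offspring that establish territories, counting only completed lives.
6. I will look for spatial structure before any linkage disequilibrium cross-check. If there is some, I will estimate within local groups whose radius is at most twice the mean dispersal distance, summing them if FST is below about 0.2.

Then I will report the estimate from the full sample, with its confidence interval, sample size and settings.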